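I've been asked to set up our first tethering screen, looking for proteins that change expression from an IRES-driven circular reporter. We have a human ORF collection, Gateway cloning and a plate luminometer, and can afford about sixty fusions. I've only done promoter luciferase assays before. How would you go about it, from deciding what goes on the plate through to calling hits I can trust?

I'd tether MCP fusions to a NanoLuc circle with six MS2 hairpins after the stop codon, and counterscreen against a hairpin-free circle. Split NanoLuc across the backsplice junction to reduce linear background, and check circularity by RNase R and northern blot. Purified circle is the better choice if linear products persist.

Choose about 55 candidates spanning IRES-binding proteins, translation factors, nucleases and unknown RNA-binding proteins. Include deadenylation and decapping factors, since some strongly repress circles despite the missing tail and cap. Catalytic function predicts tethered activity poorly, so try several subunits per complex. Spend the rest on controls, including MCP alone, MCP-GFP, CNOT7 and DCP1A as repressors, and PABPC1 as a possible activator. The SMG6 PIN domain is a backup repressor. Use an N-terminal MCP destination vector with an epitope tag, checking whether your ORFs carry stop codons.

In 96-well plates, start with 15,000 HEK293T cells, 10 ng reporter, 50 ng fusion and 10 ng firefly control per well, and read at 24 to 48 hours. Pilot the controls first, aiming for a Z′ near 0.5 or better. Then run triplicates on three days, shuffling positions and avoiding edge wells.

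Normalise NanoLuc to firefly, then to that plate's MCP-GFP, then to the hairpin-free result. Call hits at twofold with a 5% false discovery rate, using days as replicates. Inspect raw firefly too, since toxicity distorts ratios.

Retest hits with sequenced plasmid, a western and circle RT-qPCR. Finish with transfected circle, because a protein that alters backsplicing can masquerade as a translation regulator.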